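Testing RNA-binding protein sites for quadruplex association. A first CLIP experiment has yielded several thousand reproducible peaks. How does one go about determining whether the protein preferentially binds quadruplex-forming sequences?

Compare the peaks with unbound regions from the same expressed transcripts, matched for length, transcript region and G content. Scan equal windows, about 50 to 100 nucleotides around each summit, on the transcribed RNA sequence only, using G4Hunter or pqsfinder. Report an odds ratio with a confidence interval, and plot motif density around crosslink sites.

Add dinucleotide-preserving shuffles and, if available, size-matched input, since crosslinking and nuclease biases can distort enrichment. RNase T1 deserves particular attention because it cuts after guanine.

Enrichment alone cannot distinguish recognition of a quadruplex from a liking for G-runs. To settle that, measure binding to a few targets in potassium versus lithium, ideally including 7-deazaguanine versions, and confirm folding by circular dichroism.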